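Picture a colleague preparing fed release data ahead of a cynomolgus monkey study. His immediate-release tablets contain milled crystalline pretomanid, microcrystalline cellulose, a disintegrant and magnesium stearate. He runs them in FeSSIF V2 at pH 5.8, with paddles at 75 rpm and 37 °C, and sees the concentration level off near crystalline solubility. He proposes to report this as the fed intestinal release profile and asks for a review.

His method is appropriate. Testing at pH 5.8 alone becomes misleading when pretomanid is dispersed in the enteric polymer HPMCAS-HF, because those tablets lose their enhanced release at pH 5.0–5.5, inside the range reported for fed monkeys.

These tablets contain crystalline drug and no enteric polymer. Crystalline pretomanid releases the same way from pH 5 to 6, so the standard medium represents that range adequately. A plateau near crystalline solubility is also just what this material should give. He should report the profile as proposed.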